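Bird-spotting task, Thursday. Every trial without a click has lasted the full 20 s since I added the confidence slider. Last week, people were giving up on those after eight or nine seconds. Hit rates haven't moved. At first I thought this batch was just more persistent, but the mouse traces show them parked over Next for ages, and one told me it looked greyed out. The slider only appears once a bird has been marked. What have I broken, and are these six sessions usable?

Most likely Next now requires a slider response. With no bird marked, the slider never appears, so people are stuck until the timeout. Enable Next from trial onset and require a rating only after a mark. Then test a trial with no mark, one with a mark, and another without, to check that the button resets. If it still sticks, see whether the hidden slider is covering it.

The six sessions are probably usable for hits and time to first click, but their quitting times are lost. Mouse parking gives only a rough substitute. Check for late hits and extra false alarms, since people may have kept looking or marked something just to escape. Flag the sessions, and replace them if giving up is central to your question.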